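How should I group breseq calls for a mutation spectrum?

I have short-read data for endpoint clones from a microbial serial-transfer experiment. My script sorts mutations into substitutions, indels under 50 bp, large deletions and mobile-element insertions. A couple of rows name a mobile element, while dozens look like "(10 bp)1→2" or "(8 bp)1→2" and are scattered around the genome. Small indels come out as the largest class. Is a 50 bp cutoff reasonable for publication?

The cutoff matters much less than those dozens of rows. Many insertion sequences copy a short target when they land, and breseq can print that duplication without the kilobase or so lying between the copies. Having some elements named does not guarantee that all were recognised. Your largest class may be mostly transposition.

Pull out all the one-to-two calls and compare their lengths with the target duplications of your organism's elements. Failing that, look for sizes repeated at unrelated sites, as yours are. Move matches into "inferred IS insertion", counting any associated junctions as the same event. Leave homopolymer and existing-repeat changes as likely slippage.

Then open the alignments with clipped bases visible. Flanks running into opposite ends of an element indicate insertion, whereas reads crossing both copies into unique DNA on each side indicate a real small duplication. Test representatives of each length by flanking PCR against the ancestor, allowing for several kilobases. Insertions generally add 0.5–2 kb.

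The length rule has had little validation, so publish confirmed and inferred counts separately.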